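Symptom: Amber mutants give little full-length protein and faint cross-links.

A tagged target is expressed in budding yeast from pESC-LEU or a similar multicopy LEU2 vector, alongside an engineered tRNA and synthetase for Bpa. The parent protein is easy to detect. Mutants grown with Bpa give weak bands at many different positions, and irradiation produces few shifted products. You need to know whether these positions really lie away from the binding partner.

Possible cause: LEU2 marker fragments can bring along the neighboring gene for tRNA3-Leu. On pESC-LEU, this gene is reported to impair Bpa incorporation severely, so true contacts may look negative. The extra tRNA might misread amber codons or hinder the engineered tRNA, but neither explanation is established. Longer irradiation cannot cross-link protein that lacks Bpa, and new mutants on the same backbone will share the fault.

Remedy:

1. Examine the sequence upstream of LEU2, even if the map shows nothing there. In pESC-LEU, the tRNA gene begins 463 nucleotides ahead of the start codon. If your vector lacks the gene, seek another cause.
2. Verify that HpaI and SfoI cut only within the tRNA gene. Excise the segment between them, purify the backbone, and ligate its blunt ends. Where the sites are unsuitable, remove the gene by inverse PCR while preserving the LEU2 promoter.
3. Sequence across the join, and check that transformants grow without leucine.
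4. Rebuild the parent on this backbone, replacing any galactose promoters with the target under its own promoter. Finish the gene with a triple FLAG tag and a non-amber stop codon.
5. Remake the mutants with one amber codon each, retaining the parent as a control.
6. Blot a few after growth with and without Bpa, starting at 0.5 mM. Substantial full-length protein without Bpa signals background readthrough, which is why complementation cannot prove incorporation.
7. Irradiate cells carrying a known contact mutant at 365 nm, giving about 54 kJ per square meter over 15 minutes on ice. Require a shift that depends on both Bpa and light before scoring negatives. Even then, Bpa reaches only about 3 angstroms.

Limits: Support for this cause is qualitative and confined to one multicopy vector. Low-copy vectors and other unnatural amino acids are untested. To check your case, compare one amber construct on the original and repaired backbones.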